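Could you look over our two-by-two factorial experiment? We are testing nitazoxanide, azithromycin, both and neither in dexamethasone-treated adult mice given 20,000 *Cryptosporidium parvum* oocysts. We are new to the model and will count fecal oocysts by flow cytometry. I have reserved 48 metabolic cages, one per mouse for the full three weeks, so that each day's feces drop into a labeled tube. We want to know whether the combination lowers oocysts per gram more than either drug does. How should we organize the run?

Swap the metabolic cages for standard cages holding four mice each. Living alone can weaken this infection so much that roughly four in ten animals never shed detectably, and counts may fall by an order of magnitude or more. A cytometer cannot recover oocysts that were never shed. If either drug brings an already low signal down to background, any further benefit of the combination will be invisible.

1. Mark the mice and collect pellets during ten-minute stays in separate clean beakers. Weighed pellets are sufficient for counts per gram.

2. Pilot untreated groups of four on your cytometer. The housing evidence is sparse and does not cover drug responses, so you need your own baseline.

3. Calculate the independent-animal sample size and multiply it by 1 + 3ρ, trying several within-cage correlations ρ. Your 48 mice provide only three cages per arm, so you may need more.

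4. Assign whole cages at random, blocking by shipment.

5. Confirm that the untreated arm shed as expected. Then fit both drugs and their interaction to each mouse's log(mean count + 1), including nonshedders, with cage as a random effect.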